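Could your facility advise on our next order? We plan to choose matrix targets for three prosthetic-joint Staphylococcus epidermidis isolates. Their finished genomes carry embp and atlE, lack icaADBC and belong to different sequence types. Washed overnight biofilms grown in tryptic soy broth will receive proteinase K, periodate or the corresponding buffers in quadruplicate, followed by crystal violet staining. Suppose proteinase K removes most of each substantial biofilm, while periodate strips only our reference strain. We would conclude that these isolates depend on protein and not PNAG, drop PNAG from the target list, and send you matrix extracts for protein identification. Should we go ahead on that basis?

Could these isolates make PNAG that the assay misses? I start with its source. Staphylococci need the ica products to synthesise it. A draft assembly might lose the locus in a gap, but these genomes are finished. All three lack it, so a different medium or a joint surface should not switch PNAG on.

Could washing alone remove the biomass? The matched buffers would show that. Could I be looking at noise in a thin residue? The biofilms are substantial after washing, and there are four replicates. Might the periodate be inactive? It strips the reference strain, so the reagent works under these conditions.

What leaves the well with proteinase K? Cells go, along with anything trapped among them. Crystal violet cannot separate those components. Extracellular DNA or teichoic acid could therefore contribute and be lost with the protein. Does that undermine the conclusion? No. You are claiming that the biofilm depends on protein, which does not require protein to be its only component.

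What will reach the extract? Loosely bound proteins will be favoured over those covalently anchored to the wall. Some cytoplasmic proteins will arrive through lysis. That affects how I would rank the eventual hits, but it does not restore PNAG as a target. Nor does carrying embp and atlE prove that either product holds these biofilms together. You have not assumed that, and identification is the sensible next step.

The genetics and the two treatments would agree across three sequence types. I would be confident in protein dependence for these isolates as grown in tryptic soy broth. Yes, go ahead. Drop PNAG from their target list and send the extracts.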